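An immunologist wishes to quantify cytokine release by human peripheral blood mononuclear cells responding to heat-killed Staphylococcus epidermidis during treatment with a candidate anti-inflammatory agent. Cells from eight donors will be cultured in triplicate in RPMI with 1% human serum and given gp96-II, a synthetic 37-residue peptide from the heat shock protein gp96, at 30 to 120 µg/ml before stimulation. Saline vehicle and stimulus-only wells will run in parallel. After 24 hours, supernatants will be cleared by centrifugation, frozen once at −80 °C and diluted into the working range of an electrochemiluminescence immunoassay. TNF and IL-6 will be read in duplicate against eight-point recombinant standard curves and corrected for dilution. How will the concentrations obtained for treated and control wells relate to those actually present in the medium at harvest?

A sandwich electrochemiluminescence assay captures each cytokine with one antibody and detects it with a second, labelled antibody. Unbound material is washed away before reading, and the standard curve converts light output into concentration.

Could this much peptide distort the reading? It would have to mask the cytokines, block the antibodies or bridge them. The top dose is roughly 30 µM, but by mass it is well below the roughly 700 µg/ml of protein already supplied by 1% serum. It is diluted further before assay, and an unrelated 37-residue sequence has no particular reason to bind these reagents. Any nonspecific action on the cells would change how much cytokine they release, which the assay would report correctly. That bears on attributing an effect to gp96, but leaves the measurement intact.

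Both cytokines tolerate a single freeze at −80 °C, and the samples are read within range. The dilution-corrected values should therefore closely match the TNF and IL-6 concentrations at harvest in treated and control wells alike, within ordinary assay error of roughly 10 to 20%.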